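**Planning from indirect counts**

Evidence that something is present overstates success if it must still clear other hurdles to work.

Human zinc-finger proteins made for DNA-binding selections often show a fluorescent tag and a band of the right size, yet produce no binding motif. Why some preparations fail is unknown, but those checks would pass many of them.

Similarly, bacterial genes with variable repeats are counted as active when their reading frame is preserved. Yet one added amino acid can, inexplicably, eliminate detectable enzyme activity. In both cases the tally includes candidates that cannot do the job.

**Exercise**

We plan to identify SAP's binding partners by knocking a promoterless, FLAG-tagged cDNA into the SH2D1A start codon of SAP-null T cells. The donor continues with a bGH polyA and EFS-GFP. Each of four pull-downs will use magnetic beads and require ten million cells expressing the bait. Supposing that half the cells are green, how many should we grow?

**Solution**

The tempting answer, eighty million, counts a marker in place of the product. GFP is equivalent to the good band or preserved frame, and bait expression is the remaining hurdle. Too few cells would contain bait, and empty pull-downs could be misread as an absence of partners.

No number is yet justified. Limited evidence at SH2D1A shows that a separately promoted reporter can leave the upstream cDNA making essentially nothing, even with a polyA between them. One promoter may inhibit the other, and growing more cells would not help.

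Use cDNA-P2A-GFP, deleting the cDNA's stop codon and the internal promoter. This expresses untagged SAP normally, so verify the tagged version by staining. Divide forty million by the measured bait-positive fraction. If that is 0.4, grow one hundred million.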